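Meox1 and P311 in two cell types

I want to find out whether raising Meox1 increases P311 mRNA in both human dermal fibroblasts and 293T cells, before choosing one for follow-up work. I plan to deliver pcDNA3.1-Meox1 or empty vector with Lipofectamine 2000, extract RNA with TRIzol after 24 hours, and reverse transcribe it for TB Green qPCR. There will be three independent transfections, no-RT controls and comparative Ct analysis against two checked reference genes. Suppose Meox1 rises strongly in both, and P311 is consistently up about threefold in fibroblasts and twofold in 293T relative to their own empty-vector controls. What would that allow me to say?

Each cell type is compared with its own empty-vector control, which accounts for exposure to Lipofectamine and plasmid DNA. The no-RT controls, assuming they are clean, exclude DNA carryover as the source of signal, and the two checked reference genes support the normalisation. Twofold and threefold increases correspond to about 1 and 1.6 cycles, which qPCR can resolve when the shifts are consistent across independent transfections.

One might wonder whether P311 mRNA rises because it is made faster or degraded more slowly, since qPCR measures the balance of the two. That would matter if you were claiming that Meox1 activates P311 transcription. Your question is whether the amount of mRNA increases, and either route gives a real increase, so the distinction changes neither your conclusion nor your choice of cells.

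Both cell types respond, so you can choose by what the follow-up needs. The gap between threefold and twofold is modest and need not decide it. Dermal fibroblasts are the relevant setting for skin repair or scarring, while 293T cells are more convenient for experiments that need efficient transfection.

You could say that Meox1 overexpression increases P311 mRNA at 24 hours in both cell types, by about threefold in human dermal fibroblasts and twofold in 293T cells relative to empty vector. Either is suitable for follow-up, and I would take the fibroblasts if your interest is skin biology.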